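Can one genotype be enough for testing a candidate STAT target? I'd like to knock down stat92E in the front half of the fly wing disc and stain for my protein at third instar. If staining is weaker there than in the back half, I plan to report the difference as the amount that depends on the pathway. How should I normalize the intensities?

Best answer: Raise driver-only discs in parallel, stain and image them identically, and divide each half's intensity by the matching control mean. Your back half isn't normal tissue. The pathway limits its own ligand, Unpaired, so anterior knockdown boosts ligand expression and posterior signalling, even creating ectopic wing. A difference between halves could therefore reflect a posterior gain in your protein.

To avoid ectopic wing, use truncated Dome (UAS-domeΔCYT) with ci-gal4 at 25 °C, confirming that 10xSTAT-GFP drops anteriorly. Judge your candidate by comparing experimental anterior with control anterior.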